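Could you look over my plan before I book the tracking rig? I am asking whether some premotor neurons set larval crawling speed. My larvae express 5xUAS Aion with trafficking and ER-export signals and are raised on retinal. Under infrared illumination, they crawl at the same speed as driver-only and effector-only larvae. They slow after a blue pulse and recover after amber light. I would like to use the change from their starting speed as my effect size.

Go ahead. Starting speed becomes a poor reference when heavy opsin expression impairs animals before activation, as Aion with these signals can at 20xUAS. That would call for excluding stray light and then lowering expression. The risk varies by protein, and KCR1 is normally started at 20xUAS.

You already use Aion's recommended starting level, and your unactivated larvae match both controls. Record each larva before opening, after opening, and after closing the channel. Report the paired speed changes beside those of identically illuminated controls, with GtACR1 under your driver as a benchmark.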